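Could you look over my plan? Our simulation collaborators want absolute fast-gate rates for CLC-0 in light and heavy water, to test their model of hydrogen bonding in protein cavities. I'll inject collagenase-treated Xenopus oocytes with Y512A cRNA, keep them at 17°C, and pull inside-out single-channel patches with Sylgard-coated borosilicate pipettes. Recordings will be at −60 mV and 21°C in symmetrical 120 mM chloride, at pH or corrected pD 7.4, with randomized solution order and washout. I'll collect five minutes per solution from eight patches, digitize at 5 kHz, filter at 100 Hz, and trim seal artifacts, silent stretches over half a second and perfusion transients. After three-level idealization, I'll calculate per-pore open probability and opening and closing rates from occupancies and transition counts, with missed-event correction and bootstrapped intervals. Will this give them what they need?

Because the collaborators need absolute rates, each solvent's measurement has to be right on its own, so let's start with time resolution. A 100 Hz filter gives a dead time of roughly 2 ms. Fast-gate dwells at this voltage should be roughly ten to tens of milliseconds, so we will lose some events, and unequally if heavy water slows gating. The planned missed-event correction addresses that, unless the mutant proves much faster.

Much faster gating would show up as poorly resolved levels. What the trim leaves behind is harder to notice. Fast gating rarely keeps both pores shut beyond 50 ms, so could slow-gate closures be hiding below our half-second limit? Theory won't tell us, but it has been found experimentally that Y512A still inactivates about once per second under these conditions, sometimes for under 200 ms, though the evidence is limited. If leftovers occupy 10% of the analyzed time, a true open probability of 0.6 reads as 0.54, and the opening rate comes out about 20% low.

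I would therefore replace the half-second trim. First, we plot cumulative zero-current dwell times on semilogarithmic axes for each solvent and fit the initial straight portion. Next, we set each cutoff at five times that time constant, probably near 50 ms. We then delete every longer zero-current event, including its time and its entry and exit transitions, and recalculate. Before sending the rates, we confirm that the opening rate matches the number of one-open to two-open transitions divided by the time at the one-open level. That estimate will be higher if slow closures remain.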